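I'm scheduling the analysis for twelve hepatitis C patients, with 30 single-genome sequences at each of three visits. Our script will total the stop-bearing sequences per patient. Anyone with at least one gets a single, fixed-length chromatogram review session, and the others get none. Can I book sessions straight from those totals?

Totals drawn from one reproducing population can include several copies of a single original, which matters whenever they are read as numbers of events. Hepatitis C genomes with stops can persist, probably helped by intact genomes in the same cell, so raw totals can inflate a mutation rate. For that purpose you would count identical stops once per patient across visits, after setting aside host-editing hotspots, where they can arise independently.

Your bookings, though, depend only on whether a total is zero. Five copies of one stop earn one session, as do five unrelated stops, and merging repeats can never remove a patient's last one. Use the script as it stands, and book one session for every patient with a nonzero total.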